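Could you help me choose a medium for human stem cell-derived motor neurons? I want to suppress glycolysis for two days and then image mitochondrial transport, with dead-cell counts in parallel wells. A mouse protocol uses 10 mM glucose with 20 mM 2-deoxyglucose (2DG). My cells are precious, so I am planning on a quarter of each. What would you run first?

Equal sugar ratios can give unequal death counts. In mouse hippocampal cultures, diluting 10/20 mM increases death, even where low glucose alone seems harmless. Start at 10/20 mM. Compare dead-cell fractions through 96 hours with normal medium and with a glucose-matched control in which mannitol replaces 2DG.

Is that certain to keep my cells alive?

No. The trend rests on limited evidence, and neither it nor tolerance of 10/20 mM is established in human neurons. Begin imaging only if survival matches both controls and that mixture lowers two-hour NADH/NAD+ against the mannitol control, indirectly indicating inhibition.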